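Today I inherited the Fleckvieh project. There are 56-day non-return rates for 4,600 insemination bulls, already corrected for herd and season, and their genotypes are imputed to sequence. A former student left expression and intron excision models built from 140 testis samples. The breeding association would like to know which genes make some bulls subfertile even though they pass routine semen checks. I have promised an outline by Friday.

A quick additive gene list could omit loci where only homozygous bulls suffer. I'll therefore add 1/0/0 and 0/0/1 mixed-model scans, pick whichever has the lower P per variant, and flip the 1/0/0 signs. Where these outperform the additive scan, their full statistics go into S-PrediXcan and coloc alike. Pairing them with dosage models looks incompatible, but one haplotype can change RNA additively and fertility recessively. Calibration is unproven and picking codings flatters P values, so I'll examine background inflation and accept significant genes only when PP.H4 exceeds 0.8.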